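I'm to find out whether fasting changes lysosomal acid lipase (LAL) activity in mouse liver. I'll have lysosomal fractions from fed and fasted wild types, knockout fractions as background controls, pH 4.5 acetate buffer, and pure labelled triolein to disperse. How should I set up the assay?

Dispersing a pure substrate means building the enzyme's surroundings myself, and a minimal version can omit contacts that keep a protein productive. Bcl-xL without its membrane anchor stays folded yet can fail to inhibit its calcium channel, possibly through poor positioning.

Here the contact at risk is between LAL and the droplet. LAL happens to need negatively charged phospholipids, while other liver acid lipases don't. With the customary phosphatidylcholine alone, my knockout background could equal the wild-type signal, burying any fasting effect.

I'll leave that emulsion to work on the other lipases, and use 300 µM triolein, 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar) and 17 µM bis(monoacylglycero)phosphate. For each liver, LAL activity will be the vehicle rate minus the rate with 20 µM Lalistat 2, an inhibitor that should barely touch the knockouts.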